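Actin filaments remain in a tissue pellet after gentle detergent washing, and probably keep their normal binding partners with them. Reading such a partner's pellet signal as aggregation can therefore bury the scarce real aggregates under healthy protein. In general, removing one unwanted fraction does not establish the identity of what remains.

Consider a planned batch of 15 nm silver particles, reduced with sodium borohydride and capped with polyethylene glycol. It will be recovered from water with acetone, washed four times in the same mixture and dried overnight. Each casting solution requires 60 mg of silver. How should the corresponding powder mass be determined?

The convenient route is to burn away the polymer, but that identifies the target by elimination, and anything else left behind is added to its account. Silver here corresponds to the true aggregates, and sodium borate, the product of spent reductant, to the normal protein. Counting both would leave each casting short of metal.

Acetone can precipitate borate with the particles at every wash, and the salt outlasts the polymer on heating. Even a constant thermogravimetric residue is thus only a maximum for silver. Instead, digest weighed powder in nitric acid and determine silver by plasma emission spectroscopy. If, for illustration, the residue fraction were 0.90 and the assayed fraction 0.75, the residue would call for 67 mg of powder and supply just 50 mg of silver. The correct portion would be 60/0.75, or 80 mg.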